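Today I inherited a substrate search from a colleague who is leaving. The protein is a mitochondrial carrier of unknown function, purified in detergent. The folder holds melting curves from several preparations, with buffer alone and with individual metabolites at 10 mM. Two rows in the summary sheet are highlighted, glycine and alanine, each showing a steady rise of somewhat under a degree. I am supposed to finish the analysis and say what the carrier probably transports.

My first thought is a pocket that fits small, neutral amino acids. But would this sheet look any different without such a pocket? Possibly not. These two can lend carriers about 0.5–1°C of nonspecific stability at a mere 10 mM. That would recur in every preparation, and it would explain why the hits look alike. If the real substrate was never included, it would also leave them alone at the top. Every curve here comes from one protein, so the main thing I need is other proteins.

First, I will recalculate the shifts as ΔTm = Tm(with compound) − Tm(without compound), using the spread between preparations for uncertainty.

Second, I will find several relatives whose substrates have nothing to do with these hits. I will ask around for the oxoglutarate, dicarboxylate, phosphate and ADP/ATP carriers.

Third, each protein, mine included, gets each hit at 10 and 50 mM, with the same buffer, detergent and lipid wherever it tolerates them. I must not be reassured just because the higher dose does more. A nonspecific stabilizer can behave that way too.

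Fourth, I will subtract each protein's own compound-free Tm and line up the shifts by concentration. If mine moves and the relatives stay within error, I have a candidate. If they move together, the effect is probably nonspecific. If they move a little and mine moves much more, I will still follow it up, since real glycine and alanine transport exists. A fixed cutoff would be unsafe, because the effect is known from only a handful of carriers, is unexplained, and may differ in our detergent.

Fifth, anything left goes into liposome transport assays, as selectivity only argues for binding. Should reconstitution ruin the protein, I will look for genetic or metabolomic evidence.

For now, my summary will say that both shifts are compatible with nonspecific stabilization and that no convincing candidate has emerged. I will also start listing metabolites the library missed.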